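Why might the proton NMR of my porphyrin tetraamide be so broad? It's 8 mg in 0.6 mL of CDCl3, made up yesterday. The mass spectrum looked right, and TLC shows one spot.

Most likely it's aggregating. You're at roughly 10 mM, where four amides and a stacking porphyrin can associate strongly in chloroform.

Add two or three drops of CD3OD and rerun it. Sharper peaks support aggregation, although the NH signals will exchange away. To keep them, use DMSO-d6, or dilute tenfold and run at 50 °C. Warming also helps if slow rotation contributes.

Check the residual CHCl3 peak too. If that's broad, filter and reshim.

If it's a free base and has turned greenish overnight, acid in the CDCl3 has probably protonated it. Shake with potassium carbonate, and pass the solvent through basic alumina next time. If you've inserted a paramagnetic metal such as copper(II), broad lines are expected.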